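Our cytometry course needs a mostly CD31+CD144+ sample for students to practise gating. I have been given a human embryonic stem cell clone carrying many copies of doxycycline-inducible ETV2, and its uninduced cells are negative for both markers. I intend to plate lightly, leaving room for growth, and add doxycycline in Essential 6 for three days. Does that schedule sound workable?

Keep the timing, but change the medium and density. Essential 6 contains insulin, which reduces purity during ETV2 induction. Medium choice can mean over nine-tenths double-positive cells in plain DMEM/F12, about four-fifths in mTeSR, or a third in Advanced DMEM/F12-based LaSR.

Plate 100,000–300,000 cells/cm² to approach confluence overnight, then feed unsupplemented DMEM/F12 plus 1 µg/mL doxycycline for three days. Numbers will fall, so spare growing room is unnecessary. Expand afterward if the class needs more. Not every lab finds this advantage, so stain a practice well alongside one induced in Essential 6.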